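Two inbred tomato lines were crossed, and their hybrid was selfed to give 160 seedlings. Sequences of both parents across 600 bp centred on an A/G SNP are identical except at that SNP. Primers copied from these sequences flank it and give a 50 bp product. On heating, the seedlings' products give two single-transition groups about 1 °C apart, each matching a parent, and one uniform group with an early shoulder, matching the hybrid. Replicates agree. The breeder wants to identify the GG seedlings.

The calling rule follows from how strands pair after PCR. Let a fraction p of the product carry A, and 1-p carry G. Random reannealing gives matched duplexes in proportions p² and (1-p)², leaving 2p(1-p) as early-melting heteroduplexes.

For a homozygote, p is zero or one, so there is a single transition. For an evenly amplified heterozygote, p is 0.5, so half the duplexes are mismatched and form a shoulder.

Trouble can arise when one chromosome mismatches a primer, even near its 5' end, and starts amplifying late. At p = 0.9, the theoretical heteroduplex share is only 18%, and the curve approaches that of AA. Extra heterozygote shapes would then call for sequencing the primer sites.

Here, however, every seedling inherits this region from two sequenced parents whose primer sites are identical and match the primers. Neither allele has a priming disadvantage, so p should stay near 0.5 in heterozygotes, consistent with their single shape.

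Score the curves in the ordinary way, with no redesign. Call the shouldered group AG and the lower-melting homozygotes AA. Select the higher-melting group, which matches the G parent, as GG.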